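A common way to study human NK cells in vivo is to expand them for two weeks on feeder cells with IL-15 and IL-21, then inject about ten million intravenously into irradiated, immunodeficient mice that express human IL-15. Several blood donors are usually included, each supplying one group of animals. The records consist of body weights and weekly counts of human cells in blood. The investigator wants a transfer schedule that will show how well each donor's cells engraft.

The schedule follows from what produces the measurements. A blood count requires a mouse that is still in the experiment, and early weight loss has two main sources: the cells and the radiation.

Consider the cells first. Feeding cytokines until harvest seems necessary, but it delivers activated cells that release interferon-gamma. Mice can lose weight within 24–48 hours, although interferon-gamma is not a proven cause. The loss is usually transient, but some donors make it drastic. Their recipients are removed, so the surviving counts give a biased comparison. Depleting T cells addresses later graft-versus-host disease and cannot be relied on here.

Activation must therefore subside before injection. Because the host supplies human IL-15 afterwards, the cells can go without it briefly and still engraft. Radiation worsens the loss, so conditioning should also be light. For a day 14 transfer, this gives five steps.

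1. Grow surplus cells, preferably in first-cycle cultures, since numbers may fall.
2. Irradiate on day 10. Start at 0.9 Gy for NOG-IL-15 mice and confirm it on your irradiator. NSG-IL-15 mice can tolerate 1.5 Gy.
3. On day 12, wash every donor's cells and reseed them without any cytokines, including IL-15. This is the essential step.
4. At harvest, recount viable cells. Relative to an unrested aliquot, CD69 should fall while CD16, NKp46, NKG2D and CD38 persist.
5. Weigh mice before irradiation, at injection and daily. Count human CD45-positive, CD56-positive blood cells weekly, expecting a peak at days 7–14.

The evidence is thin and results differ between labs, so pilot each donor beside irradiation-only controls. Look for stable weight and undetectable plasma human interferon-gamma. If only cell recipients lose weight, extend the rest towards four days for all donors, viability permitting. Add unrested cells if marrow homing matters, and do not assume this reasoning holds in hosts lacking human IL-15.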